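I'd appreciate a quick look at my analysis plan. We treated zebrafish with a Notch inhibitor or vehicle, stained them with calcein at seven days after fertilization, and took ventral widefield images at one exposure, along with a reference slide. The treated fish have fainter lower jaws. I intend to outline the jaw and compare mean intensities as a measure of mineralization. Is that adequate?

Go ahead with the ordinary jaw outline. It becomes misleading from about four weeks of age, when the jaw skin develops breeding tubercles. Their dead, keratinized caps take up calcein, lose the signal within a day when shed, and stain again after 7–14 days. Notch inhibition during development also reduces them, so in older fish you would exclude them by depth or position. Your seven-day larvae have not formed tubercles, and there are none to mask.

Code the files so that you cannot see the treatment, check for saturated pixels, and draw each outline from the same landmarks. Take background from nearby tissue, away from any dye in the gut. Subtract that mean from the jaw mean and divide by the mean of the reference slide. Compare the groups while accounting for clutch and treatment dish.

Also record body length and jaw size, since delayed development can reduce staining. If the difference holds among larvae of a similar stage, reduced jaw mineralization is a reasonable reading.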